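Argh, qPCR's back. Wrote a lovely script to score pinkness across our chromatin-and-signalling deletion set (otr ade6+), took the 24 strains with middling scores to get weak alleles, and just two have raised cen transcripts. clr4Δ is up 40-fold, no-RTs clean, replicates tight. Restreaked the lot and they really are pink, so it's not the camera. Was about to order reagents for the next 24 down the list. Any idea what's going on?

Hold the order. Your script is probably finding real pinkness that has little to do with silencing, and the next 24 will probably be worse. With otr ade6+, middling colour is a poor guide to weak silencing mutants, and intermediate growth without adenine is a much better one. The qPCR itself sounds fine.

There are two main possibilities for your pinks:

1. Most likely, the deletions change pigment through adenine metabolism, vacuolar function or growth, especially in a set containing signalling genes. To check, cross a handful into ade6-M210 without the reporter and compare them with that parent on low adenine. Any that are still paler affect pigment.
2. Some may weakly derepress the reporter while native cen transcripts stay low, since the insertion can be more sensitive than the repeats. Measure ade6+ RNA in your existing cDNA to catch these, using primers that exclude the endogenous allele (easy with ade6-DN/N, but not with a point mutant).

I'd repin the whole set in quadruplicate on PMG with and without adenine, beside the parent, clr4Δ and a mild control such as sir2Δ. Allow about five days at 32°C, until the mild control separates from the parent. Score growth without adenine as strong, intermediate, slight or parental, and take the top two classes to qPCR whatever their colour. Very weak mutants can still be missed, so check the cutoff against known silencing genes in your set, and see whether growth ranks them better than your script does.

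If a strain is ambiguous, a centromeric ura4+ reporter, scored on FOA and without uracil, avoids pigment altogether. Keep going with your two positives, which may be just the weak mutants you wanted.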